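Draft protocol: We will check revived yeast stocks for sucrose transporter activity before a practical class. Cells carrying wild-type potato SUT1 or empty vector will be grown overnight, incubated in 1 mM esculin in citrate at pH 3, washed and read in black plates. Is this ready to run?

Comments: A single customary dose decides pass or fail, which can condemn a working system that needs more. Low-affinity SUT4 can sit at empty-vector background at 1 mM, probably from low occupancy. Evidence is mixed, so SUT4 users should check 8 mM at pH 5 with sucrose competition.

That requires a mismatch between dose and transporter. Yours is high-affinity potato SUT1, which gives clear uptake at 1 mM and works best near pH 3. Run it as drafted.

1. Shake cells in 200 µL of 1 mM esculin for 60 minutes at 30 °C.
2. Wash twice with buffer.
3. Read at 367 nm excitation and 454 nm emission, divide by OD600, and compare with empty vector.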